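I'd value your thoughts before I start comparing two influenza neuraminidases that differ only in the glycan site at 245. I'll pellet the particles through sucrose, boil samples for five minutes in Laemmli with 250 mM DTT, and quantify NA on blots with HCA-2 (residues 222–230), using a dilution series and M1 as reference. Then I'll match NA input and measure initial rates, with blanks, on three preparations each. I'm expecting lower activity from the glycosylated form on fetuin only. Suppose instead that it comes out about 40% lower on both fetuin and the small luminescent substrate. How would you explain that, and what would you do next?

An equal drop on both substrates first makes me wonder about NA input. Could the glycan hinder HCA-2 binding? The epitope is linear, ends fifteen residues before the site, and will be reduced and unfolded, so that's unlikely. Masking would also make you underestimate the glycosylated NA and add too much, raising its apparent activity. With a dilution series and three consistent preparations, I'd believe the 40%.

If the glycan only obstructed bulky molecules, the small substrate should be largely spared. But 245 lies near the rim of the active site, where a glycan, or the substitution creating it, could alter loop position, substrate binding or turnover. It could also leave fewer tetramers properly folded, which a denaturing blot wouldn't distinguish.

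So I'd conclude that the glycosylated form has lower activity per NA protein, beyond any exclusion of large substrates. Next, measure Km and Vmax on the small substrate at matched NA. A higher Km would suggest impaired access or binding, while a lower Vmax would indicate slower turnover or fewer active sites.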